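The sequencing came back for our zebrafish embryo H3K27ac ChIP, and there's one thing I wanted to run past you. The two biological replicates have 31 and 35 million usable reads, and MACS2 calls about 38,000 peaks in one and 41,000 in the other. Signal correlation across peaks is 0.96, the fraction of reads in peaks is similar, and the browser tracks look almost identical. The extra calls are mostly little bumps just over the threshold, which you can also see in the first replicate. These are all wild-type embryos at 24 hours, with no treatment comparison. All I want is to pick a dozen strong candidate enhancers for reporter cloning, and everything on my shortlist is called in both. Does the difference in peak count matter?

No, the difference doesn't matter. A gap of about 8% is ordinary for biological replicates, and slightly deeper sequencing readily nudges weak peaks over the threshold. Your replicates agree well, so go ahead with the shortlist.

To get the most from the cloning, I'd do the following:

1. Favor peaks that rank highly in both replicates and lie at least 2 kb from a transcription start site, since active promoters also carry H3K27ac. Public H3K4me3 tracks help catch unannotated promoters.

2. Center each fragment on accessible chromatin, using 24 hour ATAC data from DANIO-CODE. Transcription factors usually bind in the dip between acetylated nucleosomes, so cloning only the H3K27ac summit can miss the functional core.

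3. Prefer candidates near genes with a distinctive expression pattern in ZFIN, which gives you a prediction to test. Conservation is a bonus, but plenty of real enhancers lack it.

4. Amplify about 500 to 1,500 bp from your own strain and clone it into a Tol2 vector with a minimal promoter, such as E1b or gata2a. Keep primers out of repeats, and expect some polymorphisms when you sequence the inserts.

5. Inject about 25 pg each of plasmid and transposase mRNA at the one-cell stage, with empty vector and a known enhancer as controls. Expression will be mosaic, so score around 50 embryos per construct for signal that recurs in the same tissue.

Look at both 24 and 48 hours, because GFP can lag behind an enhancer that has only just switched on.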